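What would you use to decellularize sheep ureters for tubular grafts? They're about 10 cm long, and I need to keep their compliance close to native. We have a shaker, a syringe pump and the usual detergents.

I'd start with 1% Triton X-100 plus 0.5% sodium deoxycholate, which is generally gentler on the matrix than SDS. Trim the fat, soak overnight in cold hypotonic Tris with EDTA, then shake in detergent for 24 to 48 hours at room temperature. Flush the lumen twice daily with the syringe pump at about 1 ml/min, leaving the far end open to avoid stretching it.

Rinse well, treat with DNase (50 U/ml with magnesium, four hours at 37°C), and wash in PBS for two to three days. If nuclei persist in the muscle, add 6 to 12 hours of 0.1% SDS before the DNase. Avoid trypsin, crosslinking and drying, which alter compliance. Test a fresh segment from each ureter for diameter against pressure, so every graft has its own baseline.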